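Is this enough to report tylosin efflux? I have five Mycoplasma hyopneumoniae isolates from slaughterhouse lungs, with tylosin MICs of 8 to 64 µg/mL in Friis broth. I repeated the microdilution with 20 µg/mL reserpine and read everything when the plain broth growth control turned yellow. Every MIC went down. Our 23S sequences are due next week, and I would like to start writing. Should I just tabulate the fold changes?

Repeat the plates at 5 µg/mL first. Although 20 µg/mL is used for other mycoplasmas, it suppresses the growth of this species. Your wells may have stayed red partly because reserpine delayed acid production, and there is no established correction for that. Dropping to 10 µg/mL is not necessarily enough.

Dilute a 1 mg/mL DMSO stock 1:100 in broth and add 100 µL per 200 µL well. Match the resulting 0.5% DMSO in the comparison series, and include wells with only reserpine or only solvent for each isolate.

Support for this dose comes from a single laboratory lineage, so check your isolates in parallel. Without tylosin, compare 0, 5, 10 and 20 µg/mL at equal DMSO. Reject any dose that delays yellowing, going below 5 if necessary, and verify with daily colony counts for four days.

Then calculate MIC without reserpine divided by MIC with it. A consistent fourfold drop suggests efflux, and the lower dose can still give drops of several hundredfold. Isolates mutated at position 2058 (E. coli numbering) may barely move, which does not exclude a pump.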